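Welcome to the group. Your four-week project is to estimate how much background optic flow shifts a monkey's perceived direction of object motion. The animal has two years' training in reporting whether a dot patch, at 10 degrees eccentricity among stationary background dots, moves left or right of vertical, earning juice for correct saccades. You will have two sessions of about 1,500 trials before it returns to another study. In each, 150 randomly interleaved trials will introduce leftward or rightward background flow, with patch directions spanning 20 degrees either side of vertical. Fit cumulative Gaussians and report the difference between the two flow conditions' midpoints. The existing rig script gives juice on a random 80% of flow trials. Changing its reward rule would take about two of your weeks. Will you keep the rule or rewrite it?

The main danger with any reward rule here is that it teaches the monkey the answer. If flow trials paid for the true screen direction, an animal experiencing an illusory shift would lose juice by reporting it and could learn to compensate. Paying for the expected illusion would train in the effect you want to measure. Your script pays regardless of choice, so it favors neither midpoint.

Could the monkey instead learn that its answer doesn't matter when the background moves? Flow is conspicuous, and over many sessions that would concern me. But it will see only 300 such trials, scattered among about 2,700 that still demand a correct answer, after two years of practice. Guessing earns no extra juice and saves little effort. Occasionally going unpaid for an easy judgment might disturb the next choice, but random interleaving spreads that across both flow directions. A general side bias likewise largely cancels in the difference.

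Next I would ask whether the data are too thin. Pooling sessions gives about 150 trials per flow direction. Assuming a psychometric standard deviation of 5 to 10 degrees and midpoints well inside the tested range, the difference would have a standard error of roughly 1.5 to 2 degrees, which is adequate for a first estimate. A very large shift could push the midpoints toward the edges of your range, and unfamiliar flow could flatten the curves, but rewriting the reward rule would fix neither within two sessions.

Finally, what would the replacement be? Any rule that pays for correct answers near the boundary has to define where that boundary lies, which is your unknown. Enforcing accuracy only at the extreme directions could help sustain performance in a long study, but here it would cost half your project to guard against learning that has little time or incentive to develop.

Keep the existing rule. I am confident it is the right choice for these two sessions.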